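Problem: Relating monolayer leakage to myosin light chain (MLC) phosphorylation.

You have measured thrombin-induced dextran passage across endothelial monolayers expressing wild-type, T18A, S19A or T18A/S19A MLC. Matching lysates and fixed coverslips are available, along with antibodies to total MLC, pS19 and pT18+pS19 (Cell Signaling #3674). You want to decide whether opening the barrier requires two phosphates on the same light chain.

Most people would start by plotting leakage against the #3674 signal from a standard blot. That can make a line with one phosphate look like support for a two-phosphate requirement, because the antibody also detects S19A phosphorylated solely at T18. Expect positive lanes for wild type and S19A, and negative lanes for T18A and T18A/S19A. Checks on native lysates can miss this, probably because their mono-phosphorylated MLC mostly carries pS19.

Assign the phosphorylation states before interpreting leakage.

1. Blot resting and stimulated samples of every construct with all three antibodies. Harvest about three minutes after thrombin. The pS19 antibody should detect only wild type and T18A among the introduced proteins.
2. Identify endogenous MLC with a vector control. Avoid normalizing to it, since overexpression can lower its level.
3. Separate the same samples on 10% gels containing 30 μM Phos-tag and 60 μM MnCl2. Soak the gels for 30 minutes in transfer buffer with 2 mM EDTA, then for 15 minutes without EDTA, and transfer.
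4. Probe parallel membranes with each antibody. This is the deciding step. Bands carry zero, one and two phosphates in ascending order, and the S19A signal belongs in the middle. The double mutant should have no phospho-signal. Match any tag on your wild-type reference.
5. Calculate each form's fraction from the total-MLC membrane by dividing its density by the three forms' combined density. Compare leakage with these fractions.
6. Validate the coverslips independently with the same constructs. This antibody barely stains S19A cells, so it can appear di-phospho-specific under the microscope even when pT18 is present.

Either single mutant can still support barrier disruption, so use T18A/S19A to test loss of function.

The expected pattern rests on one antibody in porcine aortic endothelium. Repeat the panel if you change antibody or stimulus, because poor T18 phosphorylation may leave the S19A band faint or absent.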